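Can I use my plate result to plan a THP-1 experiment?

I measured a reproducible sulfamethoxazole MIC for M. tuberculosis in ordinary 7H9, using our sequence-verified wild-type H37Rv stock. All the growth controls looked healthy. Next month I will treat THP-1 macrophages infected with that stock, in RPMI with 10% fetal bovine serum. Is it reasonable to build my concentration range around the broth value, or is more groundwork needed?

Go ahead and center a broad dilution series on your MIC. Broth values can greatly understate sulfonamide activity in strains with defective MetH, such as CDC1551. In those strains, vitamin B12, absent from 7H9 but apparently supplied by macrophages, switches off the remaining methionine synthase, MetE, and folate gets trapped. Your H37Rv has functional MetH, so it keeps recycling folate when B12 arrives, and you need no supplemented MIC series. Just compare colony counts from treated and untreated cells at 0 and 72 hours, as usual.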